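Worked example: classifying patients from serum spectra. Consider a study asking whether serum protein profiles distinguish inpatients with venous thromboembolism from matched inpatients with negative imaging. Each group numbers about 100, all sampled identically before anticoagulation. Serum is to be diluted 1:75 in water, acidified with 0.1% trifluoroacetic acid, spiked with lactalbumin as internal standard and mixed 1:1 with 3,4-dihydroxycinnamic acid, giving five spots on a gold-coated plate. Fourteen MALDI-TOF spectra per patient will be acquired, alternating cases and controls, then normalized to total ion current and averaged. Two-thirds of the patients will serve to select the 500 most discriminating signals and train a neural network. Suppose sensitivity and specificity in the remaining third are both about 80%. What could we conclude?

I first wonder whether serum suits the measurement. Protein MALDI was developed on fairly clean preparations, and it relies on low salt, good co-crystallization and limited competition for charge. Serum has roughly 70 mg/mL protein and 150 mM salt, but a 1:75 dilution brings those to about 1 mg/mL and 2 mM before the matrix is added, which is workable. Caffeic acid is an established protein matrix. Albumin and other abundant proteins will still suppress rare species, but that limits what I can see without inventing a group difference. Multiple spots and alternating acquisition take care of most crystal variation and drift.

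Next I consider that profiling assumes a sample that holds still, whereas serum is made by clotting, which consumes fibrinogen and releases peptides and platelet proteins. Could I be classifying tube handling? That would require a systematic difference in clotting time or storage, and both groups are sampled identically before anticoagulation. If patients' blood clots differently under the same conditions, that is still a usable disease-associated signal, although the peaks may not have circulated in that form.

I also ask whether picking 500 signals from about 133 patients could manufacture the result. It could easily flatter the training fit, but selection and training both exclude the remaining third, and spectra are averaged by patient. With about 33 test patients per group, each 80% has a rough 95% interval of 63 to 91%, which is imprecise but well clear of chance.

I would conclude that serum profiles carry real information distinguishing thromboembolism from imaging-negative inpatients in this setting, with moderate accuracy. The signal probably comes from abundant proteins and their fragments and need not be specific to thrombosis. Missing about one case in five is too many for a rule-out test, so clinical use would need independent validation and comparison with D-dimer.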